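Knock down the receptor US28 until its band disappears, find the cells still signalling, and you might decide that the receptor hardly matters. You would be wrong. A trace of it signals strongly, probably by keeping the downstream enzymes almost fully occupied.

Bacterial sensor kinases set a similar trap. A point mutation can remove much of the enzyme's activity, yet what remains gives a normal response in cells, so an important residue gets overlooked. Both responses ask for only a sliver of the usual supply.

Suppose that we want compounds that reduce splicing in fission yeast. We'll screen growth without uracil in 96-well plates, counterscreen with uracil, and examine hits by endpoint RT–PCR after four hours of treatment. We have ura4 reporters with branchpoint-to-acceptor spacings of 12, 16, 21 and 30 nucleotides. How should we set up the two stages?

We again have a cellular response, which a little product can sustain, paired with a direct measurement. Growth corresponds to signalling, and spliced RNA to the receptor or kinase. A sensitive screen therefore needs cells that are barely making enough. Carry those cells to a gel, and even the solvent control may lack a spliced band, so we would throw away real hits.

Calibrate the stages separately, because their useful ranges differ. Run all four reporters in both assays, with a known splicing mutant for comparison. Screen with a weak one, perhaps 30. Confirm with an intermediate one, perhaps 21, whose clear band fades in that mutant, even if treated cells carrying it keep growing.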